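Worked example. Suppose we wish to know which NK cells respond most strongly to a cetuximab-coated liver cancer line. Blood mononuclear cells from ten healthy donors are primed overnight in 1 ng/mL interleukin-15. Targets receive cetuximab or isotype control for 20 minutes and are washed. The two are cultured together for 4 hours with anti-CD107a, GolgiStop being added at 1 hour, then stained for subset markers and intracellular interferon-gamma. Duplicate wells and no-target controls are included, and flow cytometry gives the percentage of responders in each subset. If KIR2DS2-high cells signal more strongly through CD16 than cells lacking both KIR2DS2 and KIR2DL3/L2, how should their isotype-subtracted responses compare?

Cetuximab bound to EGFR presents its IgG1 Fc to CD16 on NK cells. Stronger signalling should carry more cells over the thresholds for degranulation and cytokine production. Washing the targets removes free antibody, while subtracting the isotype response approximately removes natural reactivity to the tumour line and the background from priming.

One possible objection is that CD107a records granule release, which need not match target death. Subsets with different perforin and granzyme stores could degranulate equally yet kill unequally. That would matter for a ranking of killing capacity, but the question concerns which cells respond. Degranulation lies directly downstream of CD16 and can be assigned to individual cells in a mixed culture, so it suits this purpose, with interferon-gamma providing a second readout.

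A second concern is a ceiling on the percentage of responders. If KIR2DS2-high cells already responded very strongly to isotype-treated targets, little room would remain for an antibody-dependent increase, and subtraction could hide their advantage. This would require a very high background or near-maximal responses in both subsets. Low-dose interleukin-15 and a four-hour encounter with a solid tumour line usually leave ample room, and the unsubtracted percentages would reveal an exception.

The KIR2DS2-high cells should therefore show the larger isotype-subtracted response, with a greater cetuximab-induced rise in CD107a-positive cells and probably in interferon-gamma-positive cells, compared within each donor carrying that subset. The gap need not be proportional to the difference in signal strength, because each cell is scored only as positive or negative. Subsets should be compared within the CD3-negative, CD56-dim population, without requiring CD16 positivity after culture, since responding cells shed that receptor.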